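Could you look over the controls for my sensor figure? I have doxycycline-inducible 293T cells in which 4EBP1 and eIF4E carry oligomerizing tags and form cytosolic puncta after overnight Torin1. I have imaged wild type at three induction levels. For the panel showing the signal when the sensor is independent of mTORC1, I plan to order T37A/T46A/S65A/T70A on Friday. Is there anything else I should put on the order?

Order a 4EBP1 with all its serines and threonines replaced by alanine, and use that for the panel. Your planned quadruple mutant still gains puncta under Torin1 at low, medium and high expression. It would understate the maximum and, as a counter-screen, could reject real inhibitors. Additional regulated sites are the suspected reason. Changing the RAIP docking motif to alanines is another route to constitutive puncta, though less thoroughly examined.

Add Y54A/L59A as your binding-deficient negative. Also order a version mutated only at the serines and threonines outside the four major sites, which should respond normally if the substitutions themselves cause no clustering.

Because 293T cells are less sensitive than U2OS, optimize treatment on wild type, starting from 50 nM Torin1 for 12 hours. Then count cells with over ten puncta in matched brightness bins, scoring about 50 cells per replicate in triplicate. Your positive control passes only if vehicle scores as high as Torin1.

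Not every lab sees the same behavior, so test the quadruple mutant with and without drug too.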